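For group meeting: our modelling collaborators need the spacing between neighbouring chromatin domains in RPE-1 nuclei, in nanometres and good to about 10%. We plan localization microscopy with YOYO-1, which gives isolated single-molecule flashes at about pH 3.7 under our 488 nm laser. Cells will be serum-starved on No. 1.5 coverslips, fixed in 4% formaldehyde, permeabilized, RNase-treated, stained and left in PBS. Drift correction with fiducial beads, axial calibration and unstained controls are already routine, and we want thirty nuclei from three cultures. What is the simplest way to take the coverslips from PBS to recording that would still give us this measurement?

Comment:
The shortest route is to replace the PBS with pH 3.7 buffer and start recording, so we should consider what that exchange does to the sample. Residual phosphate could hold the pH above the blinking range, but a few full-volume changes of adequately buffered solution will deal with that. Those changes also remove dye, and acid weakens YOYO-1 binding. Because flashes depend partly on rebinding, we can keep a little dye in the final solution, and any shortage will be obvious on the camera.

Acid can also depurinate DNA, but at this pH and room temperature the reaction is slow relative to an imaging session. It is unlikely to release enough crosslinked material to move domain centres.

The physical state of the chromatin is harder to dismiss. Formaldehyde links mainly proteins, leaving a charged, hydrated network that can still swell or contract, particularly after permeabilization and RNA removal. Going to pH 3.7 protonates acidic side chains and begins to protonate bases, while a dilute buffer would change ionic screening as well. Any resulting shrinkage goes straight into the spacing we give the modellers. Our beads report stage movement, axial calibration describes the optics, and thirty nuclei would all share the bias. We could get beautifully reproducible images that are wrong by more than 10%. We do not know that the distortion will be that large, but nothing currently planned would reveal it.

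We will therefore exchange on the microscope, in a few gentle steps, into pH 3.7 buffer matched to PBS in ionic strength. Our one added check is to take low-power stacks of the same nuclei in PBS and after acid equilibration, on the first coverslip from each culture, comparing nuclear height, width and distances between internal chromatin landmarks. If these agree within about 3%, we record as planned; otherwise we post-fix more firmly and repeat the comparison before collecting. We are fairly confident this will catch distortion large enough to matter.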